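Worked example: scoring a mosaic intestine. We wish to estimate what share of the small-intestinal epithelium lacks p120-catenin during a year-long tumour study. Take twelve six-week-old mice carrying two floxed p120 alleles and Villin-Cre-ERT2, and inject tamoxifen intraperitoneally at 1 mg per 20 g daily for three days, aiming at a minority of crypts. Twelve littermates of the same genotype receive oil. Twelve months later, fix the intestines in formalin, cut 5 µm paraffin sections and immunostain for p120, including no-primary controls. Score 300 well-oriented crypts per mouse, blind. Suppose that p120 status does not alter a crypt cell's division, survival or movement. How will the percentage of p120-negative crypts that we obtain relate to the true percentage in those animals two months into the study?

The two percentages should be about the same, within sampling error. If 20% of crypts lacked p120 at two months, we expect roughly 20% at twelve.

Since the epithelium is replaced every three to five days, we might wonder whether a deletion induced just once could last a year. It would disappear if it occurred only in short-lived cells, but Villin-Cre-ERT2 also acts in crypt stem cells, which pass the deletion to all their descendants. By two months, the recombined villus and transit-amplifying cells have long been shed, and the negative patches are maintained by stem cells.

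Those stem cells do replace one another, so a mixed crypt drifts towards being wholly negative or wholly positive over weeks to a few months. To lower the overall share, however, this competition would have to favour normal cells, and we have supposed that p120 affects neither division, survival nor movement. The loss of some negative clones is therefore balanced, on average, by the expansion of others. Much of this sorting is finished by two months, and any crypts still mixed can be counted by their negative fraction. Crypt fission likewise favours neither type.

At a true share of 20%, scoring 300 crypts gives a standard error of roughly 2.3 percentage points per mouse, or somewhat more if negative crypts cluster. The mean of the twelve treated mice is thus a sound estimate of their mosaicism ten months earlier.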